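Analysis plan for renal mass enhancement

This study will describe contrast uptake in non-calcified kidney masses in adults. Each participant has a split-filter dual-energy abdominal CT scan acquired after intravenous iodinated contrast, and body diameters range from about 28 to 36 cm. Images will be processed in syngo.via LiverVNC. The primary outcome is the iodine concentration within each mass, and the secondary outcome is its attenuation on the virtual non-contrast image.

Processing will use the manufacturer's head-sized iodine ratio for the split-filter protocol, with the beam-hardening correction enabled. That correction becomes a source of bias when calcium is quantified or removed at body size, because it imposes iodine's larger size dependence and can make split-filter output saturate. Here the measured material is iodine itself, so the default adjustment is the appropriate way to handle differing body diameters.

The analyst will retain the standard fat and soft-tissue bases and generate an iodine map and a virtual non-contrast series for every participant. A region of interest will be drawn within each mass on three adjacent slices, avoiding vessels and the border with normal kidney. The same regions will be copied to both series, and their means will be averaged to give the two outcomes. Aortic iodine concentration will be recorded at the same level, allowing uptake also to be expressed as mass concentration divided by aortic concentration.

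Routine iodine phantom checks will continue throughout the study. The report will state the software version, settings and contrast timing.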